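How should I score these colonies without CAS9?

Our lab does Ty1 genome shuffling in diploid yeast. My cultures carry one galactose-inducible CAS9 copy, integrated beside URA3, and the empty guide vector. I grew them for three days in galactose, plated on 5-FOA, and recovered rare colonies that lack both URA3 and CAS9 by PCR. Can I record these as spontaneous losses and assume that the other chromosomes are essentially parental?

Your guide vector is empty, so nothing directed Cas9 to Ty1. When a guide does target dispersed repeats, clones lacking CAS9 usually carry several alterations, probably because the cutting drives loss of the gene. Your cultures had no such cutting, however long they sat in galactose.

Go ahead and score them as spontaneous losses. The 5-FOA simply selected cells that had shed the cassette through ordinary events such as mitotic recombination or chromosome loss. Report the frequency as confirmed colonies divided by viable cells plated, and expect only background changes on the other chromosomes.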